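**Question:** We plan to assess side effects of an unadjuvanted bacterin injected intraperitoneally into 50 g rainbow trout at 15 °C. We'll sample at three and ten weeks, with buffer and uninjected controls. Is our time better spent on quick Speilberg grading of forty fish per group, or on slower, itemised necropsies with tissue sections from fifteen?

**Best answer:** Consider what must happen before the quick method registers anything. When a signal relies on a second event, its absence may only mean that the second event failed. In yeast, a protein carrying a DNA-cutting enzyme can leave no cuts at its binding sites, probably because the linker is too short to reach.

Your second event is adhesion formation. Forty fish without adhesions could persuade you that a reactive vaccine is harmless.

Take the itemised necropsies. Speilberg includes pigment only at grades 5–6, but trout develop it without adhesions. On limited evidence, plain bacterin may mark around half at three weeks. Keep the Speilberg grade, and add separate 0–3 scores for pigment and adhesions, checking the fat beneath the injection site. All these scores miss fluid and fibrin, so record distension before cutting, note fluid, and stain sections with martius scarlet blue. Compare with same-day controls, because injection alone can cause pigment and unvaccinated fish can have fibrin.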